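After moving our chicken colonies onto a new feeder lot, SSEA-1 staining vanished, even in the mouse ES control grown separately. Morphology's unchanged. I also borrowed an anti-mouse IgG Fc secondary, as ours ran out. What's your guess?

It's almost certainly the borrowed secondary. The usual SSEA-1 antibody, MC-480, is a mouse IgM, which an IgG Fc-specific secondary won't recognise. Your mouse ES control lost its signal without meeting the new feeders, so they're unlikely to be responsible.

Check the primary's isotype, then restain with an anti-mouse IgM (mu chain) secondary at about 1:500, including the ES cells and a no-primary control. An anti-IgG (H+L) may do as a stopgap because it binds light chains, though often more weakly. You can probably reuse the samples you've already stained if they're unmounted and still in PBS.

If the ES control stays blank with anti-IgM, try a fresh aliquot of primary, as IgM tolerates freezing and thawing poorly.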